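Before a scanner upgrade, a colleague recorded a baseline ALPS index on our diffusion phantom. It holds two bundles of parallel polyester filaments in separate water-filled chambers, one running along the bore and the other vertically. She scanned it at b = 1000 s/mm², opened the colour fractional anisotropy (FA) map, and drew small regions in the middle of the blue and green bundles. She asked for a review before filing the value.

Picking regions by colour is the usual approach, and its weakness is that colour reports only the dominant direction. In a brain, a minority of left–right fibres can pass through a blue or green voxel, raising Dxx and the index while FA looks normal. There, regions belong on a colour map blacked out wherever the middle tensor eigenvalue exceeds about 1.8 times the smallest.

That error needs a second fibre population in the voxel. Each chamber of this phantom holds a single parallel bundle, and neither bundle runs left to right. There is nothing for the colour to conceal, so her placement is sound and needs no mask.

She should calculate (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc) as planned, with the blue bundle standing for projection fibres and the green for association fibres. A value near 1 is expected if the packing is even. She can file it with the region coordinates and scan settings, then repeat the same procedure after the upgrade.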